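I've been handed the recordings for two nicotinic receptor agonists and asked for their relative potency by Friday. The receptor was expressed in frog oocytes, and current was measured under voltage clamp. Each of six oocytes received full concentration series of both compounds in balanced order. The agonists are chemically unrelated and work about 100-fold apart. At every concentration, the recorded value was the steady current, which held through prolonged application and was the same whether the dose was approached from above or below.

Most people would start by fitting the curves and dividing the EC50s. Is there any reason I shouldn't?

I would hesitate if these cells had been making luciferase overnight. With a product that collects over time, a sluggish agonist can look steadily more potent while a quick one barely changes. I would then want curves from several times, plus onset measurements at doses of equal effect.

But current doesn't store earlier activity, and these values were taken after it had settled. Longer application changed nothing, and rising and falling doses agreed. Any difference in onset was over before the measurement, so the simple division stands.

I'll subtract baseline current, fit a Hill curve for each compound in each oocyte, and calculate six paired log EC50 ratios. Their mean and its t-based confidence limits, transformed back, will give the fold difference. I'll list the slopes and maxima too. Friday's summary gets one steady-state potency ratio, and I don't need to request more recordings.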